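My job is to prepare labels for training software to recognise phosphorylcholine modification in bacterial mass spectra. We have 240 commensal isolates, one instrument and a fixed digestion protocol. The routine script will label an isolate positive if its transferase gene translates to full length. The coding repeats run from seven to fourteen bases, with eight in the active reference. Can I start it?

What would those labels actually record? They describe something's outline, and I want its output. An outline can stay normal after the working parts fail. I remember that ageing, poorly flying fly mutants can have long, well-stained nerve branches that are losing their synapses.

A full-length translation is my well-stained branch. The script could label unmodified samples positive, and I would then penalise the software for correctly finding nothing.

And this transferase is known to behave that way. Eleven bases keep it in frame, but with that single added glycine there's no detectable modification. The reason hasn't been established, so I can't guess about fourteen.

I'll change the script first. Otherwise identical eight-base alleles get predicted ON, disabling frameshifts get OFF, and other in-frame lengths get missing values. For each of those lengths I'll blot denatured samples from several isolates beside active and frameshifted controls, checking tract and acceptor. Only consistently resolved lengths will enter the training set.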